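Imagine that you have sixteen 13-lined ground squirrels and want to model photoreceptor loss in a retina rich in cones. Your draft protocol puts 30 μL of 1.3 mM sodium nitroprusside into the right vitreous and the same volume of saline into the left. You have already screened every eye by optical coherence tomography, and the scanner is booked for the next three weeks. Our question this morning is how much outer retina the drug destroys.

The customary answer comes from dividing right eye thickness by left, and its weakness is that the left eye may be injured too. At damaging doses in these squirrels, nitroprusside can cause degeneration in the eye that received only vehicle.

Follow the arithmetic. If the eyes start equal and lose fractions t and c, the thinning you see is 1 − (1 − t)/(1 − c). Suppose one loses a half and the other a quarter. You would report a third. If both lose a half, you would report nothing. Subtracting the left eye's change over time also throws away real damage.

So your first step, and the one that matters most, is to randomize some squirrels to saline in both eyes, balanced for age and season. The rest follow your draft. Make that group large enough to allow for some that do not respond.

Second, keep those screening scans as baselines, and image both eyes again on days 1, 3, 7, 14, and 21. The retina is distorted early on, so judge thinning from day 14.

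Third, collect volumes and measure several registered locations, since the injury comes in patches. Have a masked grader record outer retinal thickness, band integrity, and lesion extent.

Fourth, express each eye's loss as one minus its later thickness over its own baseline. Your answer is the mean loss in nitroprusside eyes minus the mean loss in saline-only squirrels, with each animal counted once.

Fifth, repeat that calculation for the treated animals' left eyes. Those eyes are now an outcome. Say how many have lesions, because a mean can bury them.

The evidence here is slim and lacks histology, and we know neither the mechanism nor the typical bias. You therefore cannot apply a correction factor, but that fifth step will tell you what happened in your own animals.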